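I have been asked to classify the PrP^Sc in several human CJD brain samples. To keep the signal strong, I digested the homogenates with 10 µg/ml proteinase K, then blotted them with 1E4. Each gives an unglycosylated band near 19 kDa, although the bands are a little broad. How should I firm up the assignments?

Most people would run a sharper gel and call type 2. Resolution cannot help, because with 1E4, mild digestion can make type 1 and protease-sensitive abnormal PrP show 19 kDa too. Your samples remain untyped.

Digest equal aliquots across 0–100 µg/ml and probe with 1E4 and 3F4. Read only bands persisting above 25 µg/ml, normally at 50 or more, where known types read correctly and non-CJD brain is blank. There, 21 kDa supports type 1, 19 kDa with both antibodies supports type 2, and no signal means neither can be assigned.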